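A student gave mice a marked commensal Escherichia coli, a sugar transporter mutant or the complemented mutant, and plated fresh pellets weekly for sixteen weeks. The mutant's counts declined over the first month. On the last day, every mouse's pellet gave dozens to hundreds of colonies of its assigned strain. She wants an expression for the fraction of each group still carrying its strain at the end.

A fecal count measures only the bacteria that leave the gut. Write the number shed as S = f × N, where N is the internal population and f is the unknown fraction passed. An undetectable S could mean a small N or a small f, so negative pellets require plating gut segments at necropsy. A positive S, however, requires N > 0.

Here every final pellet was positive, leaving no hidden carriers to find. The usual expression therefore holds: fraction carrying = positive mice ÷ mice sampled, which equals one in each group.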